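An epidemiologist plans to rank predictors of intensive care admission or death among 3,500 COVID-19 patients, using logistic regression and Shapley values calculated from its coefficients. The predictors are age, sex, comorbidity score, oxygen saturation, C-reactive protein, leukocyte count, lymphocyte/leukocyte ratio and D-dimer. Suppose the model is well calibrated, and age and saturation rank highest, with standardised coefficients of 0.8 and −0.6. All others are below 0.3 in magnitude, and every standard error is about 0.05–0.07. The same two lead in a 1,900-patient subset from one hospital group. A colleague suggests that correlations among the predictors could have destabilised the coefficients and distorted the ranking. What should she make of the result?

Let's follow a patient through the door. She brings her age and accumulated illnesses, and days of infection have lowered her saturation, raised her C-reactive protein and shifted her white cells. These measurements share causes, so we expect correlations. Are they strong enough that the model can't separate them?

If so, we would see inflated standard errors. With 3,500 patients and an assumed event rate near 20%, uncorrelated standardised predictors would have errors of roughly 0.04–0.05. We have 0.05–0.07, which is modest inflation and already includes the effect of collinearity. Saturation leads the remaining predictors by more than 0.3, and age by more than 0.5, against a rough error of 0.085 for a difference. We would need errors about twice as large to seriously doubt even saturation's place. The subset agrees, although those patients overlap with the full sample and aren't independent confirmation.

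Now our patient waits in triage. Is she still in her presenting state when measured? Her blood markers change over hours to days, so a short wait matters little. Supplemental oxygen can raise her saturation within minutes, but that would generally make sick patients look healthier and weaken the association. It is an unlikely explanation for saturation ranking so highly.

Finally, we turn her measurements into Shapley values. On the log-odds scale, each is the coefficient multiplied by her distance from the predictor's mean, so the ranking largely restates the coefficients. Her inflammation is spread over several markers, which could matter more together than any does alone, but that doesn't change their individual ranks.

She should accept age and saturation as the two strongest individual predictors in this model, with age probably first. Collinearity is too small to explain their lead. We would report bootstrap rank intervals and avoid reading much into the order of the smaller predictors.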